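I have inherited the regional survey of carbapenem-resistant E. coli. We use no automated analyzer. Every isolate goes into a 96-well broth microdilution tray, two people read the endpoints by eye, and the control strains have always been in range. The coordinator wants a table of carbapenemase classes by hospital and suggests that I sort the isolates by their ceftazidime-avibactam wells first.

What would a clear well actually tell me? It shows that the drug worked in that broth. Class B enzymes depend on zinc, and at roughly 0.02 mM some strains with working NDM or VIM apparently cannot show their resistance. Manual trays are as open to this as analyzers are, and neither a second reader nor our usual controls would notice.

So the table has to come from direct detection. I will order carbapenemase PCR, including NDM, VIM and IMP, on the whole collection, as I would for any species. Until then, susceptible isolates get "class B less likely, not excluded". Dividing susceptible carriers by all carriers will give our own miss rate, which may differ from another region's.

Each susceptible carrier then needs a meropenem inactivation test with and without EDTA. If there is no activity, I will sequence for a broken gene. If there is EDTA-inhibited activity, I will run replicate trays with and without added zinc sulfate, at several levels across 0.07–0.17 mM, including control strains and growth controls. The zinc evidence covers few isolates, and those MICs will stay out of routine reports.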